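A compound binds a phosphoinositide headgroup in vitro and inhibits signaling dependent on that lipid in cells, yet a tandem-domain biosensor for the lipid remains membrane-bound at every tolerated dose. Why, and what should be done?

Most likely the sensor outcompetes the compound. Tandem domains bind avidly, with one holding on while the other rebinds, so weaker endogenous effectors are displaced first. Switch to a single domain or a weakened tandem, express it at low levels, and measure the membrane-to-cytosol ratio in the same cells before and after dosing. Confirm that enzymatic lipid depletion releases it.

Lowering the lipid partway may also expose competition. Use a weak lipid-consuming enzyme (myristoylated p110α for yeast PIP2), and check whether the compound removes more labeling than it does with inactive enzyme.

If the sensor still resists the compound, check an endogenous effector. Its release would suggest that the compound reaches only a local pool or displaces only weak binders.

If neither moves, suspect off-target inhibition. Test whether a nonbinding analog still blocks signaling, whether raising the lipid level weakens inhibition, and whether the compound competes on liposomes at physiological salt, since binding a free headgroup doesn't guarantee binding in a bilayer.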